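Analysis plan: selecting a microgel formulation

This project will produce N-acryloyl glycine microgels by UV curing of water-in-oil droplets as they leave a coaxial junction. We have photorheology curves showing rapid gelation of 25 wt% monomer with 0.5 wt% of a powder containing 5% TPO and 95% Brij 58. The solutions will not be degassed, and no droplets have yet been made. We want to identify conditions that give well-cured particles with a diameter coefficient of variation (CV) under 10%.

The natural first attempt would be to reuse the film recipe, perhaps with extra powder to overcome oxygen. We will avoid this because the powder's surfactant lowers interfacial tension and can provoke jetting at just 0.1 wt%, an effect invisible in films. Concentrated monomer can cure with a hundredth of that, even when a comparison of initiator and dissolved oxygen predicts failure.

1. We will hold monomer at 25 wt%, near pH 3 and without calcium. Dilution and higher pH slow gelation, while calcium encourages satellite droplets.

2. Our main decision will be the powder loading. We will reduce it tenfold at a time by photorheology and adopt the lowest level that gels reliably. If the screen is unavailable, we will use 0.001 wt% whole powder, supplied as 10 mg of stock per gram of aqueous phase. The stock will contain 10 mg of powder in 10 g of water.

3. Exposure will last 20 minutes or ten film gel times, whichever is longer. Illuminated volume equals total flow multiplied by exposure, so 2.7 mL/h requires 0.9 mL of FEP tubing for 20 minutes.

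4. We will start with 60 µL/h aqueous phase and 2640 µL/h oil, tune for steady dripping, and recalculate exposure after any change.

5. For each condition, we will measure about 100 diameters in oil, report CV as standard deviation over mean, and assess conversion by FTIR.

6. Small, highly variable particles will prompt less powder or slower flow. Turbidity or debris will prompt longer exposure first. Fused particles will be read as probable coalescence before gelation.

The starting values rest on one device, and the surfactant explanation is an inference, so our own size and conversion measurements will decide acceptance. We will consider more powder only if weak light, restricted exposure or heavy oxygen ingress prevents curing.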